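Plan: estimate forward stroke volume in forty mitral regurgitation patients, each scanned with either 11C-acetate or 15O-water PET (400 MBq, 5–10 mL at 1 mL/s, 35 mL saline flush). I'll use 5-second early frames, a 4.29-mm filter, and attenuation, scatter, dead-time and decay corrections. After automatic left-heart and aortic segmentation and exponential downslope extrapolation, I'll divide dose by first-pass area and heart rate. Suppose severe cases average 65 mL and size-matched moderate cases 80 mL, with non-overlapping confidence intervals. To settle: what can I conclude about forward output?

Let's start with what the area measures. All the injected tracer must eventually leave through the aorta, so dose divided by the first-pass concentration area gives net forward flow. Regurgitation shuttles tracer between ventricle and atrium, lowering and broadening the curve, but it leaves that relationship intact. Dividing by heart rate then gives us forward stroke volume.

Now we ask whether mixing tracers could create the gap. Carbon-11 and oxygen-15 have half-lives of about twenty and two minutes, but we correct for decay. Their tissue uptake and metabolism differ mainly after the blood has passed our measurement site. Water exchanges with lung tissue, but washes out rapidly, largely preserving the area. Oxygen-15 positrons travel farther, but the extra millimetre or so is small beside the reconstructed resolution and a blood pool several centimetres wide. To turn 80 mL into 65 mL, we need about 23% more area. A tracer effect is likely to be a few percent, roughly, and would also have to track severity.

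Next we consider curve recovery. Partial-volume loss lowers the area and inflates absolute volumes, but with the same scanner and central blood-pool regions it should affect both groups similarly. Severe regurgitation prolongs the downslope, making recirculation harder to exclude. Still, chamber washout is approximately exponential, and five-second frames sample a broad curve adequately. The fits would have to be substantially wrong in one group to explain 23%.

We can therefore conclude that the severe group has a lower forward stroke volume, by about 15 mL per beat or 19%, and that using both tracers is reasonable. The comparison is firmer than the absolute volumes, which can carry a scanner-dependent bias. Forward output per minute is correspondingly lower if heart rates are similar, and we can read it directly from dose divided by area. The severe group would need a heart rate about 23% higher to compensate fully.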